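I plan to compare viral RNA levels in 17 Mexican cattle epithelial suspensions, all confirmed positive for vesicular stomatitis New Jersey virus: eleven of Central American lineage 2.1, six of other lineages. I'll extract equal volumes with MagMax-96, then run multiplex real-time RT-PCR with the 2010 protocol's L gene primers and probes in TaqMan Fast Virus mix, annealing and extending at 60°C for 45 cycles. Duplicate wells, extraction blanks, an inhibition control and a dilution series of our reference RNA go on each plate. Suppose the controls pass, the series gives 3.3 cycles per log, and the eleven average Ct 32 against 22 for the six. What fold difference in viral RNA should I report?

Ten cycles at 3.3 cycles per log is about three logs, or roughly 1,000-fold. That conversion assumes the assay detects both groups' RNA as well as it detects our reference.

Here the groups are defined by lineage, so they differ in sequence, and this virus is genetically diverse. Mismatches under a primer, especially near its 3′ end, or under the probe can delay detection by many cycles, particularly with annealing at 60°C. A mismatch shared across lineage 2.1 would shift all eleven samples together and could account for much or all of the gap. The controls would still pass, because the dilution series tests only the reference sequence and the inhibition control tests only the extract. Duplicates would simply repeat the bias.

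I need to sequence the target region in both groups and align the primers and probe. I should then remeasure with oligonucleotides matched to each lineage, or an assay at a site conserved in all 17, calibrated with quantified RNA from each lineage. Diluting a lineage 2.1 sample is not enough, since primer mismatches can delay the first cycles yet leave the slope normal. If the gap collapses, it came from the assay. Whatever remains is a difference in RNA between these suspensions.

I should report no fold difference yet, only that lineage 2.1 samples were detected ten cycles later with this assay, which may be underestimating them substantially.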